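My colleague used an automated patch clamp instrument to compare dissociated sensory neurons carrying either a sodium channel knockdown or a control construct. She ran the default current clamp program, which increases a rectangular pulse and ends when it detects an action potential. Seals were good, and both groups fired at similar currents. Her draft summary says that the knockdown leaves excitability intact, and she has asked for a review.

That summary could label impaired neurons as normal. A sharp current onset may produce one spike despite a depleted sodium channel reserve, and the program stops there. Reprogram every well to receive 1 s ramps of increasing height, up to a limit at which most controls fire, plus 1 s pulses continuing to quadruple rheobase. Compare ramp thresholds, response rates and spike counts. Prevent the software from rejecting wells that fire only to pulses, and record their ramp thresholds as exceeding the limit. The knockdown may still prove ineffective, but this run cannot establish that.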